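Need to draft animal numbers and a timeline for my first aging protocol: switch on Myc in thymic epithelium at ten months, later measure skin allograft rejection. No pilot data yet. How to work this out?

I'd request a pilot plus a main study, about 125 mice, with numbers revised after the pilot. Triple the transgenics, because perhaps only a third regrow their thymus despite good reporter expression.

- Pilot fifteen transgenics, six littermates and six young mice to check that fraction, calibrate ultrasound against thymic cellularity and estimate variation in rejection time.
- Plan twelve evaluable mice each for enlarged transgenics, aged littermates and young controls, all given the inducer. That detects about 1.2 standard deviations with 80% power at two-sided 5% significance.
- Enroll at least 48 transgenics and sixteen per control group to cover nonresponse, deaths and technical failures, plus six syngeneic graft controls and twelve for pregraft thymus and draining node analysis, since nodes may recover poorly. List donors and breeders separately.
- Classify by ultrasound before grafting. Pooling dilutes any effect, so report enlarged and unenlarged transgenics separately as well as together.
- Induce at ten months, graft at fourteen to sixteen so new T cells can accumulate, and score blind for up to sixty days.

Allow about two years including breeding, with the pilot running three months ahead.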